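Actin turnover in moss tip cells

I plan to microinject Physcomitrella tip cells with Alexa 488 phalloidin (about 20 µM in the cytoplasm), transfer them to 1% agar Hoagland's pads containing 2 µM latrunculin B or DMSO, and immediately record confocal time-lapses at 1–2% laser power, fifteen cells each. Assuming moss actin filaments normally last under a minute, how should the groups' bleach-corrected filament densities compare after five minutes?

Latrunculin B sequesters actin monomers, so filaments that disassemble are not replaced. With lifetimes under a minute, five minutes should ordinarily remove most of the network while DMSO controls stay steady.

However, phalloidin binds between filament subunits, strongly suppresses their dissociation and opposes cofilin binding. A trace amount might leave turnover largely intact, but 20 µM is far above its dissociation constant and probably matches or exceeds the polymerised actin in a plant cell, roughly micromolar to low tens of micromolar. Much of the network will be stabilised before latrunculin arrives, and the filaments you can see are precisely those carrying phalloidin. Injecting both groups does not cancel this, because the difference between them depends on disassembly.

Expect broadly similar filament densities at five minutes, with at most a modest fall in latrunculin, and probably static bundles and stalled tip growth in both groups. That would reflect stabilisation by the probe. To see the rapid loss expected from normal turnover, use a line expressing Lifeact-GFP at a low level.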